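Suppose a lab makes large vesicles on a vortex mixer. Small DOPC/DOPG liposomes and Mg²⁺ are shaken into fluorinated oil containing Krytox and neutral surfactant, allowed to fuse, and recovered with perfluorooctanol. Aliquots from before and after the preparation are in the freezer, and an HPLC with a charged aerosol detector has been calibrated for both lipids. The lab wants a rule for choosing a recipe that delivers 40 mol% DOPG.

Let the feed contain N moles of lipid, with fraction xᵢ of species i. If a share aᵢ reaches the product, the recovered amount is Nxᵢaᵢ, and its final fraction is

yᵢ = xᵢaᵢ/Σ(xⱼaⱼ).

Mixing at the target ratio works only when all the shares are equal. In droplet fusion and release they are unequal, with DOPC carried through roughly a third as well as DOPG. A 40% feed would then give 0.40/(0.40 + 0.60/3), or about 67% DOPG, and a more negatively charged membrane.

To find the shares, first confirm by sizing that few unfused liposomes remain below 200 nm. Add internal standard to both aliquots and convert their peaks to concentrations using the calibration curves. Each lipid's after/before ratio is qᵢ = kaᵢ, where k covers dilution and is common to both lipids. Dividing by the DOPG ratio cancels k:

rᵢ = qᵢ/q(DOPG).

Common factors also cancel from the first equation, so yᵢ = xᵢrᵢ/Σ(xⱼrⱼ). Absolute recovery is unnecessary.

Now require yᵢ to equal the target tᵢ. Then xᵢ must be proportional to tᵢ/rᵢ, and because the fractions sum to one,

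xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

If DOPC has r = 1/3, the feed needs 0.40/(0.40 + 1.80), or about 18% DOPG.

This derivation assumes that retention stays constant when the recipe changes, which has not been established. The value of one third also has narrow support and may differ for vortexed droplets, so substitute the measured value. Prepare feeds around the answer, such as 14%, 18% and 23%, track vesicle yield, and run each product on the HPLC. Zeta potential against extruded standards in matching buffer offers only supporting evidence, because leftover Krytox or Mg²⁺ can affect it. Determine r afresh after any change of lipid, surfactant or droplet size.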